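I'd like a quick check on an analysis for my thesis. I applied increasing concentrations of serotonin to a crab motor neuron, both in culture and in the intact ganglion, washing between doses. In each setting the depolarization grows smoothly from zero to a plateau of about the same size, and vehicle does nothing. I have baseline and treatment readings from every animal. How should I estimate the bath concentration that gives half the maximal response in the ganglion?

Most people would subtract the baseline and fit a concentration-response curve, and that is right for these data. It can mislead when a ganglion releases enough of its own modulator to use up the response. The warning sign is an effect that is clear in isolated cells but small or absent in tissue, and the remedy is to suppress production and repeat the dose. Your ganglia show a graded response as large as that in culture, so their serotonin response is plainly not saturated at rest. You need no synthesis inhibitor.

For each application, take the potential between spikes at a fixed time and subtract the preceding baseline. Fit each animal's responses to R = Rmax × C^n / (EC50^n + C^n), where C is the bath concentration, Rmax is the plateau and n is the Hill coefficient. Inspect the residuals, average log EC50 across animals, and convert the mean and its confidence limits back to concentrations. Report this as potency in the intact ganglion, which includes any effects of uptake and synaptic input.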